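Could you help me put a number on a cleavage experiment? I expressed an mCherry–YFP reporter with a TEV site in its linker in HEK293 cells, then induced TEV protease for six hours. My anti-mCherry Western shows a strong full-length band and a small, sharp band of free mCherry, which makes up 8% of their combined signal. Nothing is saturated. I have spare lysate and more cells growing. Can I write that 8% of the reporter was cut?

Not yet, because actual cleavage could be around half. Anti-mCherry blots can detect free mCherry far less efficiently than its parent fusion, even with sharp, unsaturated bands. Blot your spare lysate with anti-GFP, which recognizes YFP, and calculate product/(product + uncleaved) separately for each antibody. Disagreement reveals bias. Then confirm without a transfer step by measuring FRET loss, scaled between uncleaved and fully cleaved controls. Evidence for this bias is limited, so test your own setup. Meanwhile, write that free mCherry contributes 8% of the signal and that cleavage may be much higher.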